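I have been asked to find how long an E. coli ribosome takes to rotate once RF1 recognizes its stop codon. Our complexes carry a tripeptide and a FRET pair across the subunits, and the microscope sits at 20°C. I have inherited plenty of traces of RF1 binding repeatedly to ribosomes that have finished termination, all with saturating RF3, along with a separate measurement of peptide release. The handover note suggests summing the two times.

That sum would be about ten times too short. A ribosome terminating for the first time goes through a slow activation step before rotating, and the inherited traces all come from ribosomes already past it. Peptide release takes only about 0.5 s, whereas I should expect a wait near 30 s, however much RF3 I add.

So I need new movies that begin with intact peptidyl-tRNA. I will leave out recycling factor and score each ribosome's first RF1 binding apart from its later ones. Six minutes at 10 frames per second should do, with dyes lasting about 300 s. Dyes lasting 30 s would halve my apparent mean.

At saturating RF3, the first wait is 1/ka + 1/k3, where ka is the activation rate. I will get k3, the RF3-driven rotation rate, by timing rotation from productive binding of labeled RF3, and then solve for ka.

I must also log the chamber temperature, since the wait shrinks to about a second at 30°C. The step's physical cause is unknown, so I will report only its timing.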